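A tomato leaf covered in embryo-like structures looks like successful regeneration. Yet when its introduced regeneration genes are switched on by inducer throughout the medium, those structures stall, possibly from crowding or too much expression. The sparser embryos raised by a small inducer-soaked bead are the ones that can make plants.

A poor harvest of nuclei from frozen shrimp digestive gland is just as easily misread, as incomplete release. In fact thawing in buffer liberates them, and routine detergent probably destroys them. In both systems the forceful treatment gives less of what is wanted, and the result conceals why.

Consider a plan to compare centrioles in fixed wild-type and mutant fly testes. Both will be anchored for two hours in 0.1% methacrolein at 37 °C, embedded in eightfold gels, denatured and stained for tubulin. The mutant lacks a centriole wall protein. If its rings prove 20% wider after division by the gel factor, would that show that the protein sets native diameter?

This design also relies on one heavy treatment, with nothing milder for reference. Beyond an optimum, a result may describe how the specimen tolerates the procedure. Anchoring stands where inducer and detergent stood, although no common mechanism is implied. If it restrains dense structures, wild-type centrioles will be undersized, and a mutant with less wall material might be restrained less. Equal native widths could then look different despite identical handling.

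The grounds for suspicion come from cultured cells, where separate anchoring under these conditions is optimal at 7–10 minutes. Longer exposure, probably by overfixing, reduces expanded centriole diameter by about 15% at 20 minutes and a third at three hours. Tissue timing is not established. Both genotypes should therefore be anchored for 3, 7, 10 and 20 minutes as well as two hours, with prompt washing and about 20 end-on rings measured per condition. Select the time at which wild-type expansion, calculated from an independent native diameter, equals the gel factor. A real difference in width should persist under that condition.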